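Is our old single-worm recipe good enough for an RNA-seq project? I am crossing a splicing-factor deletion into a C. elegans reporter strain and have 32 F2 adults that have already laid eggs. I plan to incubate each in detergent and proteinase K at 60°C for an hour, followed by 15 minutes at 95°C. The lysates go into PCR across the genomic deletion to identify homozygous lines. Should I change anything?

Your recipe is fine. Warm digestion becomes a problem when you need intact RNA from the digested worm, because it can degrade transcripts without reducing yield. In that situation you would bead-mill the animal with no prior incubation. These lysates, however, supply genomic DNA for PCR, so the state of their RNA has no bearing on the result. Digest as planned, keep the 95°C step to inactivate the protease, and run wild-type, known mutant and no-template controls. Then call the genotypes from the bands and keep the homozygous plates.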